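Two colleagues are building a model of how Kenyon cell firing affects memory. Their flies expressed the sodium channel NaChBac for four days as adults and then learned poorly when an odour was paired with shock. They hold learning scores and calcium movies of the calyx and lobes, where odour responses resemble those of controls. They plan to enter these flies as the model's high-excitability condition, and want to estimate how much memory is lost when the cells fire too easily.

Most people would first convert lobe fluorescence into firing rate. Consider, however, how that signal arises. Schematically,

C = a × r + b,

where C is calcium response, r is spike rate, a scales spikes into calcium, and b is influx without spikes. Conversion assumes that a and b match across groups. NaChBac plateaus, aided by days of local compensation, probably enlarge b. That mechanism is inferred, but Kenyon cell axons and dendrites can show normal C with r near zero.

It follows that r must be measured independently, on day four. Patch roughly ten cells in vivo per group, including equally induced channel-free controls. From about −60 mV, inject −40 to +100 pA in one-second, 10 pA steps. Plot narrow spikes per second against current, leaving out plateaus over 100 ms, and compare input resistance to check for leak. Lacking electrodes, use unthresholded mean ΔF/F across all somata, where suppression stays visible.

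A lower curve means these flies cannot reveal the memory cost of hyperexcitability. The model then needs a different, validated manipulation.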